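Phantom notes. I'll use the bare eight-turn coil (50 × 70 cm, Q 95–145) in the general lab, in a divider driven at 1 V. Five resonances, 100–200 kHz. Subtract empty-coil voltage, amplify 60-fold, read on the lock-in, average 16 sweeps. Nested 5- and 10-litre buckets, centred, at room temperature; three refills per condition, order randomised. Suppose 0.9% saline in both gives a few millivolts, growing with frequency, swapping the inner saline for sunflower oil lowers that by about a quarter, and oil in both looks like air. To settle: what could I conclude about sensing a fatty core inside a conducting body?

The first thing I'd question is whether a bare coil is sensing eddy currents or coupling capacitively to the saline. The oil control can't decide that, since oil is weak on both counts, but your core swap largely can. At these frequencies the outer saline screens the interior from electric fields, so a capacitive signal would barely notice the swap. The magnetic field passes through, because the skin depth is about a metre.

The size of the drop fits too. Eddy loss in a cylinder scales as height times radius to the fourth power, so a centred core holding half the volume should contribute roughly 25–30%. The inner bucket wall hardly matters, since the currents circle parallel to it. Capacitive pickup would need to supply much of the signal to change this reading, and would then dilute the drop well below a quarter.

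Drift also deserves a thought, as I roughly estimate 10 milliohms of added resistance at 200 kHz against a coil resistance near one ohm. However, empty-coil subtraction and randomised refills make it unlikely that drift would reproducibly follow the contents.

You could conclude that the coil detects replacement of a conducting core by a nonconducting one through surrounding saline, by about the amount eddy currents predict. Fat is sensed as missing conductivity, so an air core should read the same. The result holds for this fixed geometry: half the volume changes only a quarter of the signal, and a roughly 7% smaller radius would mimic it. Estimating fat in an unknown body would therefore require its outer dimensions.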